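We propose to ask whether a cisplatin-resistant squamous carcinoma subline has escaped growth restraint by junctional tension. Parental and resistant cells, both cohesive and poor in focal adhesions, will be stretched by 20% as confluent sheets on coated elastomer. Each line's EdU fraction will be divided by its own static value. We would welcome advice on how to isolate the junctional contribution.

Unequal baseline growth is the objection most reviewers will raise, but your normalisation addresses it. My concern is that each ratio blends responses from two sites. A difference between such blends can come from either ingredient, and opposing ingredients can erase one another.

Stretch can stimulate focal adhesion kinase (FAK) even in adhesion-poor sheets, and the resulting growth signal probably hides junctional restraint. A subline with stronger FAK activation could thus seem to have escaped a restraint that remains intact. The literature is inconsistent, so examine this in both lines.

I recommend measuring the ratios with FAK suppressed. Keep PF-573228 in stretched and static chambers from two hours before loading until fixation, with vehicle pairs alongside. Starting from 10 µM, titrate in each line against any stretch-induced phospho-Tyr925 signal. Then compare control and α-catenin knockdown, still in the drug, and count as junctional only the decrease that the knockdown eliminates.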